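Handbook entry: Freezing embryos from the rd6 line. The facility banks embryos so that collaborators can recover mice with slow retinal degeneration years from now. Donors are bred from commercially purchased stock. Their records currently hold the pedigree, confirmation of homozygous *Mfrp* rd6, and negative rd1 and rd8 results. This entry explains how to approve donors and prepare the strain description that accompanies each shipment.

These records come from assays that each examine one site. The rd1 assay looks at *Pde6b* exon 7, so a mouse with rd10, in exon 13, passes it. Banking from carriers would send collaborators a line in which some pups lose the outer nuclear layer by six weeks.

1. Sanger sequence an exon 13 amplicon from every founder and donor, reading c.1678 on the coding strand. C alone is wild-type, C with T is a carrier, and T alone is homozygous rd10. This step matters most, because carriers show no detachment to warn you.
2. Approve only rd6 homozygotes free of rd1, rd8 and rd10. Carriers would preserve the allele in the bank.
3. Examine the donors' first litters by OCT at four and six weeks. Hold the stock if some show detachment or severe thinning, because another mutation may have escaped the panel.
4. Keep donor DNA and list all four tested sites on the shipping sheet. The evidence for rd10 contamination comes from a single colony, so recipients need your own results.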